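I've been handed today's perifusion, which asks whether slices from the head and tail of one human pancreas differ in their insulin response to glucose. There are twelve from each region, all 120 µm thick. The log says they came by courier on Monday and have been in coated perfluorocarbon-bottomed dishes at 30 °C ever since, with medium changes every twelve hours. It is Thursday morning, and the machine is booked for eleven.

My first thought is whether the tissue is ready. Slices respond poorly to glucose right after cutting, and apparently after transport too, and buffer washes don't seem to bring them back. Had the box come this morning, I would give them about 24 hours in well-oxygenated culture. But it came on Monday, and both sets have had three days on gas-permeable dishes with regular feeding. I have no reason to wait, so I'll keep the booking.

I'll warm the Krebs buffer and prepare the solutions first. At about half past nine, I'll start the slices shaking in 3 mM glucose at 37 °C, which allows the usual 60–90 minutes. Head and tail need identical handling so that timing doesn't pass for a regional difference.

At eleven I'll load four slices per chamber, giving three chambers for each region. They get a 90-minute flush with the same warm buffer at 100 µL/min. Around half past twelve I can begin collecting a fraction every minute, starting in 3 mM glucose, stepping up to 16.7 mM, returning to low glucose and finishing with 30 mM KCl.

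Once I have the insulin readings, I'll divide each by its chamber's basal mean, then compare the areas under those stimulation index curves between head and tail. I want to see a flat basal stretch and distinct rises with glucose and KCl. I won't reject a responsive chamber just because it lacks two phases. I'll also plot absolute insulin, because a region that leaks more at low glucose would have a smaller index even with similar stimulated output.

In the write-up I'll record that the slices were tested three days after arrival. Donors vary a great deal, so whatever difference I find will describe this pancreas only.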